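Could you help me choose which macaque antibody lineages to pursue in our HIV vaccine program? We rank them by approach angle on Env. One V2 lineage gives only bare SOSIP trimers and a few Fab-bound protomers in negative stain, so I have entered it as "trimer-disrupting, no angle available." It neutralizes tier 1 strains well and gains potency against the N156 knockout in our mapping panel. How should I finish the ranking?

Reimage that lineage on an N156Q trimer, keeping the other stabilizing changes, before you rank it. Its potency gain suggests that it needs occluded-open Env, where the protomers swing outward without separating. Closed trimers would hide its epitope while loose protomers display it, so "trimer-disrupting" is premature. Removing this apex-stabilizing glycan can make whole complexes readily visible and give you an angle, although the evidence is limited.

Check PGT145 binding before using that column, and see intact trimers by EM before adding Fab, because some N156 mutants lose PGT145 recognition and yield more malformed particles.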